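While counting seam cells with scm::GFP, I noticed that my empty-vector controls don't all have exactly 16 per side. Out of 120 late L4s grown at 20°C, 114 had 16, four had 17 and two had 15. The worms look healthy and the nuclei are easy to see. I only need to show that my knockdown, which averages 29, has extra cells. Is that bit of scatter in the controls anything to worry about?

No, that scatter is normal. Wild-type animals occasionally gain or lose a seam cell, and 95% at exactly 16 is a healthy control. Your control mean is 16.0, so a knockdown averaging 29 is far outside that variation.

Keep all 120 animals in the data, plot the individual counts, and report the proportion with more than 16 in each group (3.3% for your controls). Count one side per animal at the same stage, ideally across three independent RNAi experiments. If you need a test, Mann-Whitney on the counts will do.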